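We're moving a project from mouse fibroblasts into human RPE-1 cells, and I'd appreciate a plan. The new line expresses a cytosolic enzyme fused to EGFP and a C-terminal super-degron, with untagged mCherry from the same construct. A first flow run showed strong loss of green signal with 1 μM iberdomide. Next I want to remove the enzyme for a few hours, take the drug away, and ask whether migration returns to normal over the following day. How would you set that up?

Choose the concentration by how well the enzyme comes back, and expect it to be far below 1 μM. Even in mouse cells, tagged EGFP exposed to 0.1–1 μM rebounds 3 h after washout and declines again by 6 h. In your assay, that could look like a lasting migration defect. In mouse lines, 10 nM degrades nearly as quickly and permits a sustained return to around 70%. Human cells can be 10–100 times more sensitive, so go lower still.

1. Treat for about 6 h with 0.01, 0.1, 0.3, 1, 3 and 10 nM. Plate enough wells to follow every concentration through recovery.
2. Rinse and add drug-free medium. Put vehicle wells through the same handling, and keep a parallel set in drug throughout.
3. Collect cells before treatment and at 0, 3, 6 and 24 h after the rinse. The 6 h sample tells you whether an early gain is holding. Add points before 3 h if you want a recovery rate.
4. Gate on mCherry-positive cells and take geometric means. Calculate (EGFP − background)/mCherry and divide by the matching vehicle result.
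5. Use the 0 h samples to identify doses that remove enough enzyme. Degradation depends on the target, so judge this with your actual fusion.
6. Among those doses, select the lowest whose 6 h and 24 h values remain near or above its 3 h value.
7. If the signal turns downward, cut the concentration before adding rinses. A second wash does not rescue high doses in mouse cells, and harsher washing is untested. Drug retention is only a suspected cause.
8. Run the migration assay at the selected dose, measuring the fusion in sister wells.

The timings and the 70% figure apply to tagged EGFP in mouse lines, so let your own time course set your expectations. Interpret migration against the amount of enzyme that actually returns, which may remain below baseline.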